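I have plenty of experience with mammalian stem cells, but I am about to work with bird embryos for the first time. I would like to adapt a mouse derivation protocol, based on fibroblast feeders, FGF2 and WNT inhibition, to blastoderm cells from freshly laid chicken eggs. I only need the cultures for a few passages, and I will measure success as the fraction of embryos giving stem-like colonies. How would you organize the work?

Most people would keep their primary mouse embryonic fibroblasts (MEFs) and adjust the inhibitors. That can waste most of the embryos. With stage X chicken cells, only about one embryo in ten gives colonies on MEFs, even with two WNT inhibitors, whereas most or all do on the STO line. The reason is unknown.

Start with STO. Treat the cells with 10 µg/mL mitomycin C for two hours, freeze them, and thaw them onto 0.1% gelatin a day ahead. Put each dissociated area pellucida in one well of a 24-well plate. Use avian knockout serum replacement medium containing 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2, and expect about six passages before growth slows and differentiation begins.

The advantage is known for Rugao yellow embryos in this medium. For another breed, or before trusting your MEFs, pool spare embryos and seed one embryo's worth per well on both feeders at equal live feeder density. Score colonies after two to three days, and stay with STO unless both work well.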